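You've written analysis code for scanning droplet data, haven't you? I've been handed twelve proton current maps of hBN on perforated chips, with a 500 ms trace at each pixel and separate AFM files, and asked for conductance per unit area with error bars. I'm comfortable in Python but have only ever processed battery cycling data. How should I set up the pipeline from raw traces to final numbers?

I don't have past projects of my own, but I'd reduce each trace to a steady current, convert that to conductance per wetted area, and calculate errors across independent membranes. Get one map working before batching all twelve.

- Load each map into an xarray with dimensions y, x and time, keeping bias, gain, pipette size and device ID attached.
- Plot a few dozen traces and choose one averaging window after the landing transient, perhaps the last 100 to 200 ms. Use whole mains periods, and flag missed landings, clipping and continuing drift.
- Level the AFM data in Gwyddion and align it using hole centres and an affine transform in scikit-image. Draw masks from the AFM for interiors, wrinkles and support. Give pixels within a droplet radius of a rim their own mask and report results with and without them, since strained rims can carry real current.
- Subtract the median current over flat hBN on solid support, away from wrinkles and rims, line by line if it drifts. The scatter there gives your detection limit. Keep negative and below-noise values, since dropping them biases the mean.
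- Check any active lines on the support against the AFM before rejecting them as leaks. A wrinkle can carry protons to a hole, even one outside the map, probably through water trapped beneath it. Report those pixels separately.
- Divide current by the bias measured from the zero-current potential, assuming a linear response. If you have several biases, fit the slope.
- Divide by the droplet footprint area, rather than the pixel area. For example, 1 pA at 0.1 V over a 200 nm diameter contact is 32 mS/cm². Use imaged residues if available, or the tip opening as an approximation.

Average the pixels within each hole, then the holes within each device. Use means here, because a few hot spots may carry most of the real current. Report the mean across devices with a 95% t interval and show the individual points. With only one device, quote the spread between holes and say so.

Give the footprint uncertainty separately, since 20% in diameter becomes about 40% in conductance per area. Before coding, ask whoever measured the maps which ones share a flake or pipette, and what the voltage was referenced to.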